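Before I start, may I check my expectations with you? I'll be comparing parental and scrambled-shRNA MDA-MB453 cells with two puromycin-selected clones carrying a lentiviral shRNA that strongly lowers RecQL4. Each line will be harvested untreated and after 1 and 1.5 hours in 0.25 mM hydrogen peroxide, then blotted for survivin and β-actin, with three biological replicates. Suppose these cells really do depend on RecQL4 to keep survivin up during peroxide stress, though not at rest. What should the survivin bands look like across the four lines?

A blot shows the survivin pool left by synthesis and degradation, and your shRNA lowers RecQL4 before any stress begins. Is 60 to 90 minutes long enough for that pool to change? Survivin turns over quickly, with a half-life of roughly half an hour to a couple of hours, so a failure to maintain it should be visible.

On your assumption, all four untreated lanes should look similar. After peroxide, parental and scrambled cells should hold their survivin, or perhaps increase it. Both knockdown clones should show weaker bands than the treated controls at 1 hour, with the gap probably wider at 1.5 hours, while β-actin stays even.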